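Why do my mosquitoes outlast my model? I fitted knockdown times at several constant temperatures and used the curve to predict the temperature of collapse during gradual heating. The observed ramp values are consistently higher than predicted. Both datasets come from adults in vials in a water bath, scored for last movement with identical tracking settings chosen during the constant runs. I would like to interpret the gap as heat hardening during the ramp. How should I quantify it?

Normally you would subtract predicted from observed, but identical settings don't guarantee identical bias. Missed twitches can make static knockdown early, lowering your prediction, while bubbles or flicker after coma can push ramp endpoints upward. Together they could mimic hardening.

That explanation is plausible but not well established, so test it. Set separate noise thresholds from dead mosquitoes taken through each complete protocol. Replay suspiciously late endpoints, hand-score a subset of each assay, and calculate automated minus manual values separately. Refit using validated endpoints, and only then interpret whatever gap remains.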